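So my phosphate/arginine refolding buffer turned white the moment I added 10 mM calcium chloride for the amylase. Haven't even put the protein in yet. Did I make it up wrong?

You probably made it exactly as written, but the ingredients are incompatible. The white material is calcium phosphate, which is very insoluble at neutral or alkaline pH, and 10 mM calcium is far more than a phosphate buffer can hold. Discard this batch, since filtering would leave you with little calcium and an altered pH.

Your amylase needs the calcium, so replace the phosphate with Tris. For one litre:

1. Dissolve 6.06 g of Tris base (50 mM final) and your usual arginine and salt in about 800 mL of water.
2. Adjust to your protocol's pH, typically 7.5 to 8.5, at the temperature you will refold at. Do this after adding the arginine, because the free base is strongly alkaline and takes a lot of HCl.
3. Stir in 10 mL of 1 M calcium chloride, or 1.47 g of the dihydrate.
4. Recheck the pH, make up to volume and filter. Add any glutathione or other redox reagents just before use.

If you need a pH nearer 7, use 50 mM HEPES or MOPS, which also drift less on cooling. Avoid citrate and EDTA, which bind calcium, and carbonate, which precipitates it.

Check that your solubilised protein and any later dialysis or assay buffers are also free of phosphate, or the cloudiness may return and look like aggregation. Before committing the protein, add its solubilisation buffer alone to a few millilitres of the new refolding buffer at your planned dilution. If that stays clear for an hour, go ahead.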